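How much can a process weaken before anyone notices? Yeast deliver certain proteins to compartments called peroxisomes using a carrier, Pex7, which they make in great excess. A transport mutant can therefore look healthy under the microscope, and show its defect only when the carrier is made scarce.

Similarly, a bacterial defense gene can slow the multiplication of a phage while barely changing the number of plaques, the clear spots that the phage makes in a bacterial lawn. A reduced brood is probably still enough to make a spot. Both tests ask so little that weak and strong performers pass alike.

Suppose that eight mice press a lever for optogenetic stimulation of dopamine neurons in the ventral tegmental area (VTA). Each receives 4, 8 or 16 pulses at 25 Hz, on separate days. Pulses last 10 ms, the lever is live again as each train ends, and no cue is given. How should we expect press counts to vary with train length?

This test also asks very little, since the next reward is always one press away. When a modest input already yields full output, a larger one has no way to show itself. Train strength corresponds to transport capacity or phage yield, and pressing to the image or plaque count, with the limit probably set by how fast a mouse can move. The three counts may well be similar, inviting the false conclusion that extra pulses add nothing.

Immediate re-arming can hide differences that appear when the lever is locked out for 1 s after train offset. Sixteen pulses can then maintain pressing, while 8 give intermediate rates and 4 fall to the floor. Laboratories differ, however: a 3 s wait can suppress mice at every train length, yet gradually trained rats can work on 20 s intervals. Pilot each train with 10-minute blocks at lockouts of 0, 1, 3, 10 and again 0 s, comparing presses in each block's last five minutes. Try ratios of 5–10 presses per reward too, although their support comes from comparing frequencies in rats.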